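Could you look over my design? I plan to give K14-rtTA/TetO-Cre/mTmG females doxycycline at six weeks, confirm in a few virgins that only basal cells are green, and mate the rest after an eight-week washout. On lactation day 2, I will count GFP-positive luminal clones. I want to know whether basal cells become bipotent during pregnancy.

Your chase crosses pregnancy. With these transgenes, lactating glands contain small green luminal clones without any doxycycline, presumably from K14 promoter activity during gestation. Clean virgins and a long washout cannot exclude them.

Count luminal clones per epithelial area in traced and never-induced mothers of identical genotype, parity and stage, using mice as replicates. Similar rates point to leak. Claim basal origin only with a clear excess, no luminal labeling during the pulse, and agreement from independent tracing. Add several undosed females now and collect them on lactation day 2.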